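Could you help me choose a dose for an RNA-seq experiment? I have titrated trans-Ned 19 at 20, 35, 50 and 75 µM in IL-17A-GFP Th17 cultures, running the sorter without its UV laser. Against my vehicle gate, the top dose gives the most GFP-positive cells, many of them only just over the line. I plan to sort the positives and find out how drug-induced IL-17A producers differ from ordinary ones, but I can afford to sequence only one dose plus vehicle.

First establish that those extra cells express GFP. Trans-Ned 19 can brighten that channel even with UV off, so your vehicle gate may favour the highest dose and fill your libraries with nonproducers. Repeat the titration on the sorter, adding identically cultured wild-type cells given vehicle and each concentration. Put each dose's gate at the 99.5th percentile of its own wild-type sample, and use it only for reporters at that dose. Choose your concentration from the increase that remains, then set the sorting gate the same way on collection day.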